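# Checking for split attachments under isometric feedback

In three-bead optical trap recordings of myosin under isometric feedback, bead covariance can rise for a few milliseconds during an apparent attachment. Even peak-to-peak detection, which requires a full return to the unbound level, can score these rises as detachments. If myosin is still bound, this shortens lifetimes and puts baseline measurements under load, which can bias the fitted load dependence.

The evidence is a passing observation with human β-cardiac heavy meromyosin on one instrument, and how often it happens isn't established. A conformational change in bound myosin may move both beads together. Alternatively, the feedback itself may move them, or myosin may detach and rebind before force relaxes.

Anything that moves both beads together can raise covariance, so compare short gaps with the force trace whenever you use feedback. The detection, merging and force settings below are a workable recipe rather than a proven improvement. A different motor or feedback speed may need a different gap limit, set from your own force relaxation and rebinding times.

1. Calculate covariance over an 8–15 ms window. Fit two Gaussians to the values from a 30 s recording, and select events that pass from the unbound level to the bound level and back. Time each start and end at the threshold that best separates the two distributions.

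2. Overlay motor-bead force during gaps shorter than twice the window on that from clear detachments at similar loads. Look for force holding where real detachments have already relaxed. Take the baseline tolerance from nearby unbound stretches. Near zero load, force cannot distinguish false from real detachments.

3. Where force holds longer than after a real detachment, merge across gaps that both last less than twice the window and show no return to baseline. Merging real rebindings would inflate lifetimes.

4. Discard events shorter than twice the window (16–30 ms). Do this after merging, so that you keep fragments of longer events.

5. Average motor-bead force from 2 ms after attachment to 2 ms before final detachment. Subtract the baseline 4 ms after detachment, confirming that force has relaxed by then on your instrument.

6. Fit rates with and without merging, and report the fraction merged.

A gap in which covariance stays at the unbound level and force settles at baseline is a real detachment. Keep single-pass detection if short gaps are absent, relax like real detachments or barely affect the fits. Use merged events where force holds longer than after a real detachment. If the gaps are too short to tell, report both fits or repeat with faster feedback.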